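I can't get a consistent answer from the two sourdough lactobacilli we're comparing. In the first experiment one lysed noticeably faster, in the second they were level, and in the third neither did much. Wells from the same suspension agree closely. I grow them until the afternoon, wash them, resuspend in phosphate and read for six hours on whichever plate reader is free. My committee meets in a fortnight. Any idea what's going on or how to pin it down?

My best bet is growth phase at harvest. Autolysis often drops as cultures become stationary and acidic, and "the afternoon" could catch each strain at a different stage each time.

Get a growth curve for each, then inoculate from fresh overnights to OD 0.05 and harvest both at mid-exponential phase, probably around 0.5 to 0.8, recording the pH. Reader temperature and buffer variation are the next suspects, so book one reader at 30 °C with fixed shaking and use one buffer batch, such as 50 mM phosphate at pH 6.5. Keep wash times and starting ODs matched.

This week, compare exponential and stationary harvests of both strains on one plate to test the idea. Then run three independent days. If lysis stays weak, try 30 and 37 °C, each with and without 0.05% Triton X-100, reporting the Triton results as induced autolysis. Detergent permeabilises membranes and may hide a strain difference that warm buffer alone reveals. That's uncertain for lactobacilli, so compare your strains within each condition.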